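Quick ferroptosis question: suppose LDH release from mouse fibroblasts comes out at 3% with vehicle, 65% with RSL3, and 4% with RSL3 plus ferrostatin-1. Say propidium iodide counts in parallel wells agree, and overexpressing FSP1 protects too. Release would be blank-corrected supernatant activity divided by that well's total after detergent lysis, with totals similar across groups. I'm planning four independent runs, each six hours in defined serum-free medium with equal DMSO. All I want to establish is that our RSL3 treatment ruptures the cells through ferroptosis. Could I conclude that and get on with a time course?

RSL3 is a reactive electrophile and can hit proteins besides GPX4, so could it be rupturing cells by another route? Ferrostatin-1 brings release from 65% to within one point of vehicle, leaving almost no death for another route to explain. Ferrostatin-1 could have side effects of its own, but FSP1 overexpression suppresses lipid peroxidation without that compound and also protects. An unrelated action shared by both is unlikely.

Might either compound interfere with the readout? If ferrostatin-1 inhibited LDH or its detection chemistry, the apparent rescue would come with lower totals after lysis. The totals are similar, which also argues against RSL3 inactivating the enzyme or the groups differing much in cell number. Propidium iodide then reports the same loss of membrane integrity without relying on enzyme activity.

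Detergent can alter LDH activity somewhat, but every well receives it. That might shift the absolute percentages, yet it could not create this contrast or the agreement with dye counts in parallel wells.

What does the medium do besides removing serum LDH background? Withdrawing serum also removes antioxidants and survival factors, so it may change sensitivity to RSL3. However, 3% release with vehicle shows that the medium and handling cause little rupture over six hours, and your claim concerns your treatment under these conditions. DMSO can scavenge some radicals and stress membranes, but it is equal across groups and covered by the same low baseline.

Does the claim require more mechanism? You are not trying to identify RSL3's molecular target or the particular lipids oxidized. Rupture caused by a standard ferroptosis inducer, measured in two ways and prevented by both chemical and genetic suppression of lipid peroxidation, supports what you want to say. Four independent runs are reasonable for an effect this large.

If the results hold across those runs, you can conclude that your RSL3 treatment ruptures these fibroblasts through ferroptosis. Go ahead with the time course.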